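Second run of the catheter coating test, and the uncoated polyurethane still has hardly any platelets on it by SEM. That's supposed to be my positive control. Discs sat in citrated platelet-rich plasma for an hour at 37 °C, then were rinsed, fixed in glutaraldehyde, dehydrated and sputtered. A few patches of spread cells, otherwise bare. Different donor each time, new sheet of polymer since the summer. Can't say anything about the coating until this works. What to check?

I'd suspect the new polyurethane first, since two donors gave the same result. Many medical grades bind few platelets, and processing waxes or silicone can reduce adhesion further. Confirm the grade and which face you used, then clean discs with a brief isopropanol wash and thorough water rinses, treating those for coating identically.

Next run, put new sheet, cleaned new sheet, any old stock and a glass coverslip in the same plasma. If glass is covered and the new sheet is bare, the material is responsible. If glass is bare too, look at the platelets and handling.

Prepare plasma at 150 to 200 g for 15 minutes without the brake, keep it at room temperature and use it within four hours. Aim for 200 to 300 million platelets per mL, check that they respond to ADP, and ask donors about aspirin and other NSAIDs. Citrate suppresses adhesion, so if they're healthy but won't stick, try washed platelets in Tyrode's buffer with 2 mM calcium and 1 mM magnesium.

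Keep discs submerged and rinse gently down the well wall. Staining a duplicate with phalloidin after formaldehyde fixation will show whether you're losing cells during SEM preparation.

If this polyurethane simply binds little, keep it as your substrate comparator and use collagen-coated glass as the positive control. Preincubating both coated and uncoated discs with fibrinogen gives a tougher comparison.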